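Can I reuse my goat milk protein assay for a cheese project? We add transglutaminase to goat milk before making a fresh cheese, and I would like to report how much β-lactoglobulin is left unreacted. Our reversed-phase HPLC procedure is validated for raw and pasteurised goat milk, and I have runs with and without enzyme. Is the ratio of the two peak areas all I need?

Your validation covered milk without enzymatic cross-links. After transglutaminase, whey peaks can hold steady or grow despite monomer loss, probably because linked proteins elute underneath. How much this affects goat milk needs checking directly.

Run several enzyme doses and an identically heated enzyme-free sample on non-reducing SDS-PAGE (4–20%), with milk protein standards. A β-lactoglobulin monomer band that weakens with dose indicates modification, whatever your ratio says. Use calibrated densitometry to obtain the fraction remaining. Until then, give the areas and describe preservation as unconfirmed.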